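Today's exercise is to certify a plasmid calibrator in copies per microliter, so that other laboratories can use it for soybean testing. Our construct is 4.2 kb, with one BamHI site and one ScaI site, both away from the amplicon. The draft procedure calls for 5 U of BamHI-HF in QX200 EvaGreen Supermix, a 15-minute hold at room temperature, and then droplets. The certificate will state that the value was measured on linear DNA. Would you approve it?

I wouldn't, because that plasmid will still be supercoiled. BamHI-HF scarcely touches it under those conditions, and HindIII-HF does no better, whatever the catalog recommends. ScaI-HF cuts it. Personally, I suspect the supermix slows the first two so much that they need warmth to get anywhere.

Before you sign for the word "linear," look at the DNA. Hold about 140 ng in 22 µL of 1× supermix, with enzyme, timing and temperature just as the procedure specifies. Run a gel with untreated plasmid on one side and a digest in the enzyme's buffer on the other. You want your middle lane to move to the 4.2 kb linear position. Success in the buffer lane alone only shows that the enzyme is active.

Even ScaI-HF leaves some circles, which the certificate should say, and don't count on better cutting to lift a low value.

We will rewrite the procedure for 5.5 U of ScaI-HF per 22 µL, keep the same hold, and assign the value after the gel, the blanks and a fresh standard pass.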